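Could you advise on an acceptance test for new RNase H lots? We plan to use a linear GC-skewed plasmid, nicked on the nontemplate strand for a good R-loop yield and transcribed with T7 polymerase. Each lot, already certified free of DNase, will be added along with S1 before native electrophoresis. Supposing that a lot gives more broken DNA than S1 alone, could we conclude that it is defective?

Contaminating DNase is the natural suspect, but your lots will already have been cleared of it.

The difficulty is that you would judge the removal of one component by whether two others reunite. Those are separate events. If one of the separated pair has become tied up in the meantime, perfect removal simply leaves the other unprotected.

In your substrate, the pair is the two DNA strands, and the RNA is all that shields the template within the hybrid. An active lot strips off this shield, whereas a dead lot leaves it in place. Your test could therefore reject good enzyme and pass useless enzyme.

Extra breakage would not show a defect. Downstream of a nontemplate nick, the displaced strand frequently pairs with itself, apparently through ordinary hairpins, and reanneals slowly or never. Working RNase H opens a template gap of about 100–200 nucleotides, which S1 cuts to give a discrete fragment ending at the nick and a smear from the downstream side.

Accept lots on loss of the supershift with the hybrid-binding antibody S9.6, using an aliquot without S1 and an untreated sample for comparison. If you also want a nuclease test, use unnicked plasmid, where digesting the RNA does restore the duplex and abolish S1 sensitivity.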